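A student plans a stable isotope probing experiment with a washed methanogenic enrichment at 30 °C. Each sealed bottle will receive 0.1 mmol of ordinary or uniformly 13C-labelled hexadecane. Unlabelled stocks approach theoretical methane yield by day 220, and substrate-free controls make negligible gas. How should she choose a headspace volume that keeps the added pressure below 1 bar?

The records describe one treatment and will be applied to another. That misleads when a slow response is judged at a fast one's finishing time, as when horse blood's oxidative burst is recorded over a window suited to pigs and stops being measured while still rising. Labelled hexadecane can likewise put methanogenic cultures weeks behind, so DNA harvests should be matched by conversion.

Her question, however, concerns the most gas that a bottle can make. A delay may well occur, but it cannot raise that ceiling.

The usual calculation therefore serves both treatments. Complete conversion gives 1.225 mmol of methane and 0.375 mmol of carbon dioxide. Even if none dissolves, those 1.6 mmol occupy about 40 mL at 1 bar and 30 °C. She should leave 60 mL of headspace in every bottle, giving at most about 0.7 bar of added pressure.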